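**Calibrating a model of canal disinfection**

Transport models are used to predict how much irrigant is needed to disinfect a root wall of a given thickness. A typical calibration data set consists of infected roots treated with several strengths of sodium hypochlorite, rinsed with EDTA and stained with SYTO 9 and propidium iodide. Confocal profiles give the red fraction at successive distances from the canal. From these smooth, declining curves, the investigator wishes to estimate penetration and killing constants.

Before fitting, establish how much of each curve is bacterial. Hypochlorite breaks down collagen, and EDTA adds to the erosion. The altered dentin can fluoresce red with no organisms present, diffusely near the canal and more faintly along deeper tubule walls. A model may fit this gradient well and still predict too much disinfection. Thiosulfate does not repair the damage, and saline controls do not share it.

Prepare calibration roots without hypochlorite, using saline, the briefest effective exposure to sonically activated 17% EDTA, and ultrapure water. For every strength tested, carry uninfected roots through the entire regimen. Record their profiles at the same settings, depths and root levels to estimate that regimen's background. This measurement is necessary because reports of the artifact are largely qualitative, come from a single group and supply no correction factor.

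Next, rescore at high magnification, retaining bacterial signal within tubules and excluding stained walls and matrix. Fit the model only if these rules detect almost no killing in uninfected roots. Where the signals remain inseparable, describe the profiles as confounded and calibrate against culture counts, which are unaffected.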